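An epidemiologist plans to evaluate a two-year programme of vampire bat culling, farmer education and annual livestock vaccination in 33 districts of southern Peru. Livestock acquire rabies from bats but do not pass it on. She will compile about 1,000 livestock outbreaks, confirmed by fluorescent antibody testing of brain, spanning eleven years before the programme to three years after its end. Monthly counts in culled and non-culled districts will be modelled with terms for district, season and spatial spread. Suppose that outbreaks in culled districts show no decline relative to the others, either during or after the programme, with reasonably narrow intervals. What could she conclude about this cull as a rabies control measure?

Because livestock are dead-end hosts, their outbreaks reflect spillover from bats, which is what the cull is meant to reduce. The long baseline and comparison districts account for stable local differences and shared trends, while three years of follow-up allow time for a delayed benefit.

Could the rest of the programme have hidden a success? Vaccinating livestock cannot alter transmission among bats, and any extra coverage in culled districts would lower their counts, flattering the cull. Education could raise reporting, but to conceal a substantial benefit, that rise would have to be concentrated in culled districts and closely cancel the decline both during and after the programme. Such a sustained match is a less likely explanation than little effect. The reasonably narrow intervals also argue against a large benefit missed through lack of power.

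She can conclude that this cull, at the intensity and scale used, did not appreciably reduce confirmed livestock rabies outbreaks, and so was ineffective as a control measure over the period studied.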